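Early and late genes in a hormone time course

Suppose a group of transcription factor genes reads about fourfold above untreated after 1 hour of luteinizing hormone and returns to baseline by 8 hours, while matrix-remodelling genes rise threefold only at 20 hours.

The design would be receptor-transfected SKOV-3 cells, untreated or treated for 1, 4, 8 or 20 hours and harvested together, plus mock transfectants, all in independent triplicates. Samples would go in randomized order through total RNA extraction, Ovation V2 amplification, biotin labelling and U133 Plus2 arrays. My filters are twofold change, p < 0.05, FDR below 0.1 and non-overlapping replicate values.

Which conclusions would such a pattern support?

Your comparison depends first on amplification and hybridization errors cancelling. Ovation amplification favours some transcripts, and probes differ in efficiency, but you are comparing each probe set with itself across identically processed samples. To create this pattern, the bias would have to shift three- to fourfold with treatment time, affect different genes at different times, and recur in independent cultures processed in random order. That is implausible, although arrays may compress the true fold changes.

The cultures could also differ in something besides hormone. Harvesting together matches their age and time since transfection, so the late rise is unlikely to be culture drift. The 1-hour cells will have been handled most recently, however, and fresh serum can strongly induce immediate early genes. That would matter if dosing involved feeding only the treated wells, but a small addition to the existing medium is unlikely to give a fourfold response.

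The pattern would therefore support a temporally ordered response to luteinizing hormone in receptor-transfected SKOV-3 cells. Transcription factor mRNAs rise early and subside by 8 hours, while matrix-remodelling mRNAs rise sometime between 8 and 20 hours. Comparing untreated receptor and mock transfectants shows what receptor expression alone does, and hormone-treated mocks, if included, would test receptor dependence directly. The early factors are reasonable candidates for driving the late genes, but establishing that link would take a knockdown or similar intervention. Your conclusions would concern transcript abundance in this model, with protein levels, matrix remodelling and invasion still to be measured.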